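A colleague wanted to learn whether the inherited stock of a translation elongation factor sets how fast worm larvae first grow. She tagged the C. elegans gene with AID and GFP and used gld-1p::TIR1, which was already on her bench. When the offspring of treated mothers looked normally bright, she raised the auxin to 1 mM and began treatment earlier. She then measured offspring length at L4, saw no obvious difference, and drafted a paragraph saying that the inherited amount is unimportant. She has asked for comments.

The conclusion does not follow, because nothing shows that the larvae hatched with less protein. The most useful change is a different TIR1 driver. More auxin cannot cause degradation at a stage that lacks TIR1, and gld-1p acts mainly in the distal germline. Later synthesis might refill the pool, although weak or mistimed expression could also be responsible.

She should make the tagged gene homozygous with sun-1p::TIR1, which acts in the germline and early embryo. She should give mothers 250 µM IAA for 24 hours from L4 at 25°C, then move embryos to auxin-free chambers with food. At hatching, she should divide background-subtracted fluorescence by area and normalize to untreated animals of the same strain. Dose tuning is worthwhile once that ratio falls. The preference for sun-1p rests on one ribosomal protein, so she should run her old strain alongside.

Her endpoint is also too late. A drop of around a tenth can slow early growth and largely vanish during L1. She should fit the slope of ln(volume) over 2.5-6 hours after hatching. Any effect could reflect reduced loading, embryonic degradation or both.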